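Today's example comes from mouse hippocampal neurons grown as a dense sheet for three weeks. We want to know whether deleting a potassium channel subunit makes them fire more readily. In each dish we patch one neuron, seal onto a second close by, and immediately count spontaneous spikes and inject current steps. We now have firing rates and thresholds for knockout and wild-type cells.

Numbers like these come from cells we have just stimulated. Approaching and sealing mechanically launches a calcium wave, and neighbors that join it stay more excitable for minutes. Bath solution in the pipette won't prevent this, and input resistance won't reveal it. So repeat the recordings, giving both genotypes ten minutes, never under five, after the latest seal or failed attempt. Hold off on cell-attached spike counts too. This timing comes from rat cortical cultures, so check that your mouse neighbors have regained their pre-approach threshold and gain by then.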